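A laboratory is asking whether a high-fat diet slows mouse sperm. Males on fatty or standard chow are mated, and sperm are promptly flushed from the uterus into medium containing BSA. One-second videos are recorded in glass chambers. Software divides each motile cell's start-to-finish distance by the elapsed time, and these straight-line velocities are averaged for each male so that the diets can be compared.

A cell anchored by its head beats without advancing. If a fraction f stays anchored, mean velocity ≈ f × 0 + (1 − f) × free velocity. Diet could change either factor.

BSA keeps f small for epididymal sperm, but around three quarters of fresh ejaculated sperm stick to glass at least intermittently. Discarding them leaves a possibly unrepresentative minority, so reduce f physically.

Try a thin film of 0.5–1% agarose on slide and coverslip. Using fresh ejaculated sperm, confirm against uncoated glass that attachment falls to about 10% or less without weakening the beat. Then compare free tracks.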